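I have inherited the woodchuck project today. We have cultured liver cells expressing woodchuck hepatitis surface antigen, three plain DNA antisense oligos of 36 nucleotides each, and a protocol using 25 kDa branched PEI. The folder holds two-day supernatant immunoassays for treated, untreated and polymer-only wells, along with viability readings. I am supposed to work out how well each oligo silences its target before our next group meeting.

What would these cells secrete if I gave them an irrelevant 36-mer in PEI? Nothing in the folder tells me. With human HBsAg, short DNA bound to branched PEI can remove about half the secreted signal without targeting anything or harming the cells. Free polymer, free oligo and plasmid complexes do not reveal that activity. The evidence comes mainly from one human line, so I have to find out whether the woodchuck antigen behaves similarly.

My first job is therefore to order a non-targeting, single-stranded 36-mer with the same backbone. I will run it beside the candidates at every dose, holding the PEI-to-DNA mass ratio constant. Silencing is then 1 − T/C, with T the candidate's antigen signal and C the irrelevant oligo's. Because this treats the effects as multiplicative, I will also list both as percentages of untreated.

Any promising candidate meant to degrade RNA should lower its transcript against that control and work in a second carrier, with uptake verified by fluorescence. Until then, I can only report reduced antigen in the medium.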